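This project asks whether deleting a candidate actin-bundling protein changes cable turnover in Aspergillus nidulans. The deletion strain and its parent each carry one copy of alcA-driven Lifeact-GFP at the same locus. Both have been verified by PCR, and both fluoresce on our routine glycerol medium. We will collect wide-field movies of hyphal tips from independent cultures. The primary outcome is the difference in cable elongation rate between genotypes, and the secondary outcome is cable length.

Cable speeds measured with Lifeact depend on how much Lifeact the cell contains, because the probe stabilizes actin. The amount alcA produces on glycerol slows elongation roughly sixfold. Using glycerol for both genotypes would not reliably cancel this, since stabilization could conceal the deletion's effect.

Both strains will therefore be grown overnight at 28°C and imaged in minimal medium with 2% threonine and 0.01% glucose. This pairing of inducer and repressor yields less probe than glycerol does. Using the parent, we will test nearby glucose concentrations and adopt the faintest trackable condition, then fix inoculum, volume and culture age.

Movies will run for 45 s at 150 ms intervals. Elongation will be calculated as length gained divided by time for in-focus cables, and length will be taken just before disassembly.

The genotype comparison will proceed once parental cables reach about 2–5 µm and grow at roughly 0.4–0.6 µm/s. Support for this medium is limited, so we will estimate any remaining bias using a separate alcA GFP-tropomyosin strain on 2% glycerol.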